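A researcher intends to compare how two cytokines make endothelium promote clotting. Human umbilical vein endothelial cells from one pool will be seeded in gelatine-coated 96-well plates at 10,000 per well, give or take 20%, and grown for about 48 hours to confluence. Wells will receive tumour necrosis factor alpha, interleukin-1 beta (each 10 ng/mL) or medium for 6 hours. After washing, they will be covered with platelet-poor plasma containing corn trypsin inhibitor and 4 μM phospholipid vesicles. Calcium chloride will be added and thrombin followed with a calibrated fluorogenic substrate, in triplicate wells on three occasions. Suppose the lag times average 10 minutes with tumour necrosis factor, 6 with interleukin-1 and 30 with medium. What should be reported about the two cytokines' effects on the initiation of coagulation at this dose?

Lag time in this system mainly reflects how much active tissue factor the endothelium exposes. Corn trypsin inhibitor suppresses contact activation, and the added vesicles supply phospholipid, reducing dependence on the cells' own membranes. Both cytokines induce tissue factor, and six hours is a suitable time to detect it.

Uneven seeding could alter the amount of procoagulant surface. However, growth to confluence narrows the initial differences and leaves the same area covered in every well. Lag time also changes less than proportionally with tissue factor, so moving from 10 to 6 minutes would probably require a severalfold increase, as a rough estimate. Even a fully retained 20% difference in cell number would shift the lag by only about a minute, and it would not consistently favour one cytokine across wells and occasions.

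Equal masses are also not equal molar doses: 10 ng/mL is roughly 0.6 nM interleukin-1 beta and 0.2 nM tumour necrosis factor trimer. This limits claims about intrinsic potency, which would need concentration curves, but does not affect a comparison at the stated dose.

The report should state that both cytokines markedly accelerated the initiation of coagulation, with interleukin-1 beta having the greater effect at 10 ng/mL for six hours in this cell pool. Lag time fell from 30 minutes to 6 with interleukin-1 beta and to 10 with tumour necrosis factor, fivefold and threefold shortenings respectively. Induced tissue factor is the likely mechanism, although these ratios are not fold changes in its amount.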